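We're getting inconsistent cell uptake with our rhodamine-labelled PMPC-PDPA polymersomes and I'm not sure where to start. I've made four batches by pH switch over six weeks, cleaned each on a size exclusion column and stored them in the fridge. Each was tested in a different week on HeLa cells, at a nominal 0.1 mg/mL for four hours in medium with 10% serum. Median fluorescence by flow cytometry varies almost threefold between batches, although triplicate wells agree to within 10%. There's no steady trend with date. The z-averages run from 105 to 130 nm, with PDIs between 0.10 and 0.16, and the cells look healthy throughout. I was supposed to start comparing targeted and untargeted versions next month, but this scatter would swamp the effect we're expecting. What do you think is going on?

My best bet is that the fluorescent dose differs between batches, because column recovery and dilution vary and 0.1 mg/mL is only nominal. However, each batch was tested in a different week, so you can't yet separate batch from assay day.

Measure each stock's rhodamine absorbance after dissolving an aliquot at pH 2 to 3, and its fluorescence intact at pH 7.4. Then test all four on one plate, at both nominal and absorbance-matched doses.

- If matching removes the scatter, it's dose. Quantify every batch after the column, and use one labelled polymer blend to keep brightness constant.
- If they agree even at nominal dose, it's the cells or cytometer. Fix seeding density, passage range, serum lot and detector settings, and run calibration beads.
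- If differences survive matching and correction for brightness, suspect morphology. The pH switch also produces micelles and worms that similar z-averages can hide. Check by TEM, then standardise base addition rate, temperature and fractions collected.

Recheck DLS first in case the older stocks have changed, and repeat the plate on a second day.

Next month's comparison can probably go ahead. Make targeted and untargeted versions in parallel, test them on the same plate at matched dose, and compare their ratio across at least three independent pairs.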